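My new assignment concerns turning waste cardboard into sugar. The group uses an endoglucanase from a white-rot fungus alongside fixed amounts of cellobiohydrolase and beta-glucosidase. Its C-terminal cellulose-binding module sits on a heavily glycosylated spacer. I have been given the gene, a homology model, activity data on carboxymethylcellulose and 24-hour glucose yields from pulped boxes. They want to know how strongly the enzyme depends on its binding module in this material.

I should cut in two places. Removing only the module leaves the spacer, which might drag performance below that of the catalytic domain itself and exaggerate the dependence. Support for this is uneven and may not extend to endoglucanases, so comparing both cuts on cardboard will be my test. Carboxymethylcellulose assays could miss it entirely.

Using one host, I'll make the whole enzyme, a form stopping just before the module, and a spacer-free form. The last must keep its final catalytic helix plus a few residues, as shaving closer could reduce stability. I'll measure melting points, incubate well beneath the lowest, and restore some residues if the shortest form is unstable.

I'll compare molar activities on both substrates, then vary each protein's molar loading at least a hundredfold with its partners unchanged. For several 24-hour glucose targets, I'll interpolate the required doses and their errors.

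The spacer-free dose over the whole-enzyme dose measures what module and spacer provide together. The spacer-bearing dose over the spacer-free dose measures the leftover spacer's effect. I'll report both, putting the former first if the latter is convincingly above one.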